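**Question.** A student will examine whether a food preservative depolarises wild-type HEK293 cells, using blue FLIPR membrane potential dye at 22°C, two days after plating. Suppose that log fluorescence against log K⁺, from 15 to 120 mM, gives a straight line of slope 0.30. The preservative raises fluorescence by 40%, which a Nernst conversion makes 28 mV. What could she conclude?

**Model answer.** Her calibration treats a predicted quantity as though it were known. A fit cannot correct such an input, so it alters its output to suit. Likewise, when wastewater sequences are matched to one fixed reference per viral lineage, mismatches in the references emerge as shifted abundances and lineages that aren't there.

Her input is the Nernst voltage of each step, and her output is the slope, the magnitude of the dye's apparent charge. If the cells depolarise less than predicted, their modest brightening is blamed on an insensitive dye, and the preservative is credited with too many millivolts. Straightness doesn't exclude this. At the benchmark charge of −0.7, the same rise would mean (25.4/0.7) × ln 1.4, or about 12 mV.

She therefore has evidence of depolarisation, but no dependable size. A Nernst fit above 10 mM can be within about 10% of voltage clamp only when K⁺ dominates the potential, and HEK cells vary in this. Magnitudes of 1 or more suggest underestimation, as with assumed Goldman-Hodgkin-Katz permeabilities. Hers, well below 0.6, warns of overestimation by twofold or more. Since the benchmark itself rests on little evidence, she should record fluorescence under perforated-patch voltage clamp before reporting either figure.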